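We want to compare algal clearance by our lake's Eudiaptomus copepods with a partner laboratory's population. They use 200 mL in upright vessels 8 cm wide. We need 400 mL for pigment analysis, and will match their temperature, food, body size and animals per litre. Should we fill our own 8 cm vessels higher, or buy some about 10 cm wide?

Crowding would be the common concern, but equal animals per litre takes care of it. What remains is that scaling up can reshape the space an animal forages in, and a change in its movements can then masquerade as a difference between populations.

Filling higher doubles the ratio of water depth to diameter from 0.5 to 1.0. In Daphnia and Moina, taller proportions reduce swimming speed and clearance, probably through more climbing and resting. Copepods swim and feed differently, so this is only a suspicion for them, but yours could wrongly appear the weaker grazers.

Buy the wider vessels, since depth relative to diameter is the thing to preserve when transferring such an assay. An internal diameter of 10.1 cm puts 400 mL at 5.0 cm deep, matching your partner's ratio. Proportional scaling is itself unproven and still adds depth, so first run your animals in both laboratories' formats side by side, with six grazed vessels and six grazer-free controls each.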